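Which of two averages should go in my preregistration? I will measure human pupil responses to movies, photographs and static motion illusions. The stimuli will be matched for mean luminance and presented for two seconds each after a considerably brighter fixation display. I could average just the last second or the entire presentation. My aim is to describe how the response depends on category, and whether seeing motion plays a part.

The customary choice is the last second, on the grounds that the first is only light reflex, but here that discards a real category difference. Responses diverge about a third to half a second after onset. Pupils continue dilating to movies and photographs, whereas they constrict to illusions and then widen. Differences persist late, but the recovery can then look like simple dilation.

The full average also separates categories, yet it merges the dip with the recovery. Neither option is enough alone, so register this plan.

1. Run a pilot to set your windows. The timings below suit brief stimuli much darker than the preceding display, as yours are.
2. For each trial, subtract the mean diameter during the last 500 ms of fixation.
3. Plot the complete trace for each category, beginning at onset. This matters most, because it shows what each score leaves out.
4. Fit a straight line from 400 to 650 ms and take its slope. A negative value reveals constriction.
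5. Calculate both of your proposed averages, and compare categories within participants on all three scores.
6. Interleave non-illusory controls matched for luminance, contrast and spatial frequency. Try reordering the illusion's own elements so that the motion disappears.
7. Collect motion ratings for the illusions and controls afterwards.

You need the last two steps because nobody knows what causes the dip. Evidence that seeing motion contributes is slight and relates to mean pupil size. The dip could be an ordinary response to the arrival of strong contrast or fine detail, which luminance matching leaves in place.

Report all three scores, describing both phases if the early effect fades or reverses. If the controls dip equally, conclude that image properties are responsible. If they don't, and the dip varies with ratings within participants, conclude that a perceptual contribution is supported.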